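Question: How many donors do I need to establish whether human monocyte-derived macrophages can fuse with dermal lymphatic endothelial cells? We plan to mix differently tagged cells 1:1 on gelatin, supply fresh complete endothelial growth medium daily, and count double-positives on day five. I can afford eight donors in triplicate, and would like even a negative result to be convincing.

Best answer: Every one of those replicates would see the same sheltered conditions. When a biological difference appears only under stress, repeating an unstressed test just makes you more confident of missing it. Certain mice with a faulty stress-response protein look healthy when given a normal copy of the gene, yet die from a normally survivable cellular stress. The added copy probably covers everyday needs only, which counting more healthy mice would never reveal.

Your daily feeding could be the equivalent of their quiet cage, leaving you with eight negative donors whose cells are quite able to fuse. Rodent macrophages and lymphatic endothelium make few hybrids in serum-rich medium and many more once serum is removed. Your medium probably suppresses fusion too, although neither it nor human cells have been compared in this way.

So run a pilot before fixing the donor number. Let the cells attach overnight in serum, wash three times, and give half the wells low-glucose DMEM with 1% BSA, without serum or growth factors. Keep the rest on your planned feeding. Sample through day five, track survival in starved monocultures, and distinguish hybrids from engulfment by microscopy. Then calculate donor numbers from the variation in whichever medium supports verified fusion.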